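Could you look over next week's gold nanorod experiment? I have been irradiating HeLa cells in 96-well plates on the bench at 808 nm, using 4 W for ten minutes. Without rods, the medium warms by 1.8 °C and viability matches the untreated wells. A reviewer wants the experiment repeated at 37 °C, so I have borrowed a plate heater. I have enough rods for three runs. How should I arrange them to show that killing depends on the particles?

Most people would add 1.8 to 37, calculate a trivial thermal dose at 38.8 °C, and keep 4 W. Expect that setting to harm your rod-free cells. Their tolerated power could drop three- to fivefold, to around 1 W. The warm start leaves little room before damage at 41–45 °C, and the cell layer may be hotter than your probe indicates. That explanation is unproven and the factor rests on limited evidence, so find your own limit before spending any rods.

Expose rod-free cells at 37 °C to 0, 0.4, 0.8, 1.2, 1.6 and 2 W, using your final plate, volume, heater and duration. A series beginning at a third of 4 W could miss every safe setting.

After 24 hours, divide blank-corrected metabolic signal by that of unirradiated wells warmed equally long. Count cells and stain for death too, since wells can thin out without showing dead cells. Pick a power below the first decline that retains 90% viability across three experiments.

Then establish a nontoxic rod concentration, load and wash the cells, and compare untreated, laser-only, rod-only and combined wells. Only the last should lose viability.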